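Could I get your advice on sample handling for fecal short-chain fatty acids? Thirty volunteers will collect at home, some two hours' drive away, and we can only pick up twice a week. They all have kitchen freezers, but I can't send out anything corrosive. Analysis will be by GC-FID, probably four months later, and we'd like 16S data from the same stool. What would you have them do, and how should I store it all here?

I'd have them freeze the stool immediately, without preservative. That suits both SCFAs and 16S, and three or four days at about −20 °C is fine. Time spent warm is the main risk, because fermentation continues and raises the acid levels.

Send a collection hat, gloves, a spatula, three labeled screw-cap tubes and a sealable outer box. Ask them to avoid urine, mix the stool, and put 1 to 2 g in each tube, giving one for SCFAs, one for DNA and a spare. The box goes at the back of the freezer between prefrozen gel packs, which buffer defrost cycles. Have them record collection time, freezing time and Bristol score.

Transport on dry ice in a vented cooler with the vehicle ventilated, or use well-frozen packs in a tightly filled insulated box. Store at −80 °C, where four months is no problem. Thaw each tube only once, on ice, then add an internal standard such as 2-ethylbutyric acid and acidify at extraction. Randomize samples across batches, include a pooled QC, and dry a separate portion so you can also report per gram dry weight.

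If anyone can't freeze promptly, 95% ethanol preserves DNA well and can work for SCFAs, but it is flammable and needs validating with your GC method. In that case, use it for everyone.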